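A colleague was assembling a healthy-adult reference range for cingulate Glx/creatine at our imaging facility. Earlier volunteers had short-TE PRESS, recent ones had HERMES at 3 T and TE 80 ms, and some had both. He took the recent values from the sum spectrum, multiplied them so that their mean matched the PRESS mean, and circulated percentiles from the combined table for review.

Build the range from PRESS alone. Summing uses every transient without subtraction, yet adult sum Glx generally has greater relative spread than GABA difference-spectrum Glx and can shift with linewidth. Matching means retains that spread and widens your limits. Switching to the difference spectrum would not justify pooling either, because neither estimate reliably places people at their PRESS percentile, whatever the multiplier. Results vary among facilities, so check SD/mean and linewidth correlations in the volunteers who had both scans. Consider substitution only if the consistency intraclass correlation with PRESS exceeds about 0.75.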